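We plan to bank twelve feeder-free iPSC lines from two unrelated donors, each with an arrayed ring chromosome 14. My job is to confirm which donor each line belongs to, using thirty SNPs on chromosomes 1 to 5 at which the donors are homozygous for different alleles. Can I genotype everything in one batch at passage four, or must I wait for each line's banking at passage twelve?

Stray feeder DNA would be the usual concern, but your cultures have no feeders.

What made me pause is that an early sample will speak for later cells carrying a ring. Rings in iPSCs can shed segments, gain them or vanish, probably because exchanges between the copied circles leave them joined at division. An early profile can therefore misstate later gene dosage, which has to be measured in each line at the passage studied.

To mislead you, though, those changes would have to reach your markers, and none is on chromosome 14. A line could lose its ring entirely and still carry its donor's alleles at all thirty sites.

Run the single batch at passage four. Include DNA from both donors as references, match each line to one of them, and carry those names through to the bank, where the routine identity check on any frozen stock still guards against later swaps or cross-contamination.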